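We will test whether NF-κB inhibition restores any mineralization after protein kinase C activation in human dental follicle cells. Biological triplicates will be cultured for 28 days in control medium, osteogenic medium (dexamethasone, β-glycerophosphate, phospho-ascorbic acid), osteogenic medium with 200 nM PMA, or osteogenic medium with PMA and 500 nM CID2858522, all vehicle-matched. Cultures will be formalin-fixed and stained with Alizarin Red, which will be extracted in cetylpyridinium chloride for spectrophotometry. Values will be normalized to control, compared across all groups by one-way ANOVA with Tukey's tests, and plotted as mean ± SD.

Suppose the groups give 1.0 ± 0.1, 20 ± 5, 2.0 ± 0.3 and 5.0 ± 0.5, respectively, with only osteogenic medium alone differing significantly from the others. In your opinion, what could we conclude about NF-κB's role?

The obvious reading is that PMA suppresses mineralization and the inhibitor fails to restore any, suggesting that NF-κB is not involved.

However, Tukey's test assumes equal variances, and these SDs span fiftyfold. Pooling gives an SD of about 2.5, almost entirely from the osteogenic group. With triplicates, any two means must then differ by roughly 6.6 to reach significance. The PMA groups differ by 3.0, yet their own SDs are only 0.3 and 0.5. A Welch comparison gives t of about 9 on roughly three degrees of freedom, with p near 0.002, which survives correction for all six comparisons. Because scatter grows with the mean, the plan should specify ANOVA on log-transformed values, or Welch's ANOVA with Games-Howell tests.

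The negative reading therefore comes from an unsuitable test. The inhibitor raises mineralization 2.5-fold over PMA alone, recovering about one sixth of the loss. What holds is a partial rescue, consistent with NF-κB contributing to the suppression, although most of that suppression persists at this inhibitor dose.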